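Dear colleague,

Visceral fat taken from a rat six hours after lights-on responds to angiotensin II by lowering the message for an enzyme, lipoprotein lipase. Fat taken at lights-on seems to ignore the hormone in the very same culture medium, probably because a signalling protein is then in short supply.

Mouse melanoma cells offer a second puzzle. Inject equal numbers of living cells, and those from crowded dishes give fewer or smaller tumours, probably having shifted toward a slower-growing state. In each case, much of the outcome is settled before the official experiment begins.

I thought of both on reading your proposal.

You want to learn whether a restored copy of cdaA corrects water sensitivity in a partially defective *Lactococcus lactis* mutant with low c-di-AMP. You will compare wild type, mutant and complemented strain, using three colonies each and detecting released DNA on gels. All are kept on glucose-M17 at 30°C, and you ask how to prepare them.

Your counterpart of collection hour or crowding is the broth from which you harvest, which probably sets the cells' internal pressure. Continue in glucose-M17 and even the uncorrected mutant may hold together. Three faint lanes would leave you no defect to correct, or tempt you to claim a cure you hadn't shown.

Unlike melanoma cells, these bacteria can mislead you by being too well looked after. Glucose-M17, heart infusion and added NaCl can all disguise their weakness, whereas unsalted glucose-yeast extract broth uncovers it.

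Use glucose-M17 only as far as the starters. Dilute these 1:100 into broth containing 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. Reserve NaCl, at 0.05–0.2 M, for separate mutant rescue controls. Harvest at OD600 about 0.5, wash, suspend in water and spin within a minute. Credit the restored gene only if the uncorrected mutant releases clearly more DNA than both other strains.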